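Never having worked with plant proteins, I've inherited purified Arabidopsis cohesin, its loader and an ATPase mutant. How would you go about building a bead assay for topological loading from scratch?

I'd adapt the fission yeast assay from Murayama and Uhlmann: load cohesin onto a plasmid in solution, capture the protein on beads, wash in high salt and measure the retained DNA. Plant proteins need no special handling, though the conditions will need tuning. First check the subunits and tags, and test whether loader plus DNA stimulates the ATPase, since inherited stocks may have lost activity.

Start with 20 µl containing 100 nM cohesin, 100 to 200 nM loader and 100 ng of a roughly 3 kb plasmid, in 25 mM HEPES pH 7.5, 40 mM NaCl, 1 mM magnesium chloride, 1 mM TCEP, 10% glycerol and 0.005% Tween 20. Count the salt arriving with the proteins, because too much suppresses loading. Add 0.5 mM ATP and incubate for an hour at 25 °C. Stop with cold buffer containing 500 mM NaCl and 10 mM EDTA, capture on magnetic beads through a tag unique to cohesin, and wash three times at 750 mM salt and once at low salt. Use antibody beads, as EDTA strips nickel resin. Release the DNA with SDS and proteinase K, and quantify it on an agarose gel against input dilutions.

Include reactions lacking cohesin, loader or ATP, and one with linear DNA. The key test of topology is to cut the plasmid once on the washed beads. Entrapped DNA should slide into the supernatant on a salt rinse, while mock-digested circles stay bound.

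Run the mutant too, but find out which it is. Walker B mutants still bind ATP and, with the loader, can enclose DNA without completing loading. This intermediate can pass for loaded cohesin in both the cold washes and the cutting test. To remove it, incubate half of each sample's washed beads in 500 to 750 mM NaCl without nucleotide for an hour at 32 °C, keeping half on ice, then rewash. Count DNA that survives warming as fully loaded. These are fission yeast conditions, so use a time course to check that the mutant signal falls while wild type persists.

Recovering 10 to 20% of input would be a good result. If the signal is weak, confirm cohesin capture, then vary salt from 25 to 100 mM, loader concentration and temperature. If linear DNA survives, wash harder and use less protein. Should the tag capture poorly, tether DNA to streptavidin beads by both ends and blot for cohesin released by cutting.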